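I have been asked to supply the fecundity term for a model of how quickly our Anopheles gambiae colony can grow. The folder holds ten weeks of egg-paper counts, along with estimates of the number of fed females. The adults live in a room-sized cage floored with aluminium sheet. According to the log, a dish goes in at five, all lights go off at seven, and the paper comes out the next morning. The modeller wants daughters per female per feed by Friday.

Each count arises in two stages: females lay, and some share of their eggs lands on the paper. I cannot assume that share is near one. On dark nights in big cages, this species often lays on reflective flooring, probably because it resembles water and the dish is hard to find.

Daughters per female equals eggs per female times hatch fraction times survival to adulthood times the proportion female. Any undercount therefore passes proportionally into my answer. I have no established correction factor, so I need fresh collections.

Two or three days after feeding, I will put the dish next to the resting shelter and keep a faint, cool lamp trained on it from before dusk until morning. I will also clean and mark floor patches, then scale their morning counts to the full floor area. Dish plus floor eggs, divided by fed females, gives my input.

The lamp is supported only by practical experience, so I will alternate lit and unlit collections to check it here. Friday's figure must go out labelled as a lower bound.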